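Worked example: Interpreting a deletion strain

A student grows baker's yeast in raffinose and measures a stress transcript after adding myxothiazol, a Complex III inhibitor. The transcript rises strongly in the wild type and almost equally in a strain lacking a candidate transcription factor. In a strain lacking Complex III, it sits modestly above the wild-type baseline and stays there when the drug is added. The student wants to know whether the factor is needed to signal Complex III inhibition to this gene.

A preserved response can mislead when a compound reaches the promoter by a route unrelated to its known target. Cyanide does this at the AOX2 gene of *Candida albicans*, where the additional signal conceals the loss of a respiratory relay. The telltale sign is induction that persists after the target complex has been removed.

Here, myxothiazol has no effect in cells without Complex III. Their transcript level is only modestly raised, so there was room to see a further increase. The drug is therefore acting through its target, and the deletion can be read in the ordinary way.

Convert the measurements to one linear scale. Subtract each strain's untreated value from its treated value, then divide the mutant's increase by the wild type's. Estimate the uncertainty from independent cultures. A ratio near one means that the factor is not required for this response under these conditions.

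The student should report that conclusion and move on to other candidates, including factors that might substitute for this one.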